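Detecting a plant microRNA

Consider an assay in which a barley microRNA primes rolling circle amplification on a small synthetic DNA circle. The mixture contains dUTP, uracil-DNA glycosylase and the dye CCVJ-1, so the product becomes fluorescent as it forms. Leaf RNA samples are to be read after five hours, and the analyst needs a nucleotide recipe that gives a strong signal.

Optimize over the entire five hours. With the large circle M13mp18, dUTP-rich reactions lead for approximately 100 minutes, yet those below 2% are brighter in extended incubations, so a brief pilot misleads. Whether small circles behave likewise remains an open question.

Prepare 0, 1, 10 and 100% dUTP, holding the sum of dUTP and dTTP fixed, and record fluorescence throughout. Signal well above the zero sample indicates labeling. Rank the mixtures at one hour and at five. If the rankings disagree, adopt the five-hour leader and abandon short pilots for this assay.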